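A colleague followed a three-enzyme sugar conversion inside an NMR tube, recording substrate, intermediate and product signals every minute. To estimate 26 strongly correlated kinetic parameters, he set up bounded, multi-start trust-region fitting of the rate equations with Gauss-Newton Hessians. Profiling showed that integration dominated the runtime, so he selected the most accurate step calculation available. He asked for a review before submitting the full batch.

The setting to reconsider is the step calculation. It finds the exact constrained minimum of a quadratic whose curvature is only approximate. That fidelity probably carries more Hessian error into each move, so predictions stay mediocre and the radius fails to grow. The usual outcome is fewer successful starts per gradient evaluation, however cheap the algebra.

He should default to a two-dimensional solver. After scaling for bounds, it takes the gradient ĝ and the Newton direction −H⁺ĝ, found from the scaled Hessian H by SVD least squares, and builds an orthonormal basis Q for them. It then minimizes ĝᵀQq + ½qᵀQᵀHQq within the trust radius and converts Qq back to the original coordinates.

The explanation rests on correlations, and the advantage has not appeared in every lab. Before submitting, he should give both solvers one common set of starts and count endings within two negative log-likelihood units of the best overall. He should read that count alongside its ratio to total gradient evaluations, keeping his original setting if it is clearly better.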